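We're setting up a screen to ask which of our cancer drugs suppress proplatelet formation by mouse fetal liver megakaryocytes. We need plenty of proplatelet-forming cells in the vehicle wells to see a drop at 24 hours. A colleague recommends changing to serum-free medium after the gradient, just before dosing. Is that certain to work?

Yes, removing serum does increase proplatelet formation in at least some cultures of these very cells, and straight after the gradient is a timing that works. It isn't guaranteed in yours, because laboratories get different results. Still, keeping serum by habit could leave you with a needlessly low baseline against which to detect inhibition.

Grow the cells for 72 or 96 hours in DMEM containing serum and 50 ng/mL thrombopoietin, and enrich as normal. Before using any drugs, run vehicle-only plates from three independent preparations, each divided between medium with and without serum. Keep cells per well, thrombopoietin and vehicle concentration constant.

At your 24-hour endpoint, record how many megakaryocytes are alive and how many of those have proplatelets. You need both figures, since the death of round cells can raise the percentage without adding a single responder.

Screen in serum-free medium if it raises the absolute number as well as the percentage and viability holds up. If it misses any of those conditions, screen in your present medium.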